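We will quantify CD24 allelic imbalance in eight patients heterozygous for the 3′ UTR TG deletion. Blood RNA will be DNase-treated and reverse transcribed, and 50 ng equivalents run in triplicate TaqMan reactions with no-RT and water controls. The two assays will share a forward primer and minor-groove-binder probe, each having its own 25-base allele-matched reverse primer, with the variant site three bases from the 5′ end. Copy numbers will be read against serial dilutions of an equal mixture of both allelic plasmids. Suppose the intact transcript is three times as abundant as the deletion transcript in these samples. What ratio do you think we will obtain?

The result depends on what each reverse primer does on the other allele, because the shared forward primer and probe cannot tell them apart. The minor-groove binder sharpens discrimination only under the probe, where your alleles are identical.

Allele-specific priming works when a mismatch lies at or near the 3′ end, where the polymerase extends. Yours lies near the 5′ end, leaving roughly 22 perfectly paired bases on either template. The last few bases can simply fray or accommodate a small bulge, probably costing only a few degrees of melting temperature. With primer in large excess at an ordinary annealing temperature, both alleles should prime efficiently. Each product also incorporates the primer, so subsequent copies match it perfectly and any penalty does not compound. To recover something near threefold, you would need the wrong allele to register at a few percent or less. I would expect it to register almost fully.

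Your standards will conceal this. Both assays will detect both plasmids in the equal mixture and give convincing, linear curves. If a sample contains 75 intact and 25 deletion copies, each assay sees 100 and assigns about 50 to its own allele. Even if cross-detection were only half efficient, the ratio would be 87.5 to 62.5, or 1.4.

Surviving genomic DNA, including CD24 pseudogenes, could also distort the result, but DNase treatment and clean no-RT wells would make that negligible. Those controls say nothing about allele specificity.

I expect you to obtain about 1:1, perhaps slightly higher, and so miss the true 3:1 imbalance. Before using patient RNA, run each assay on each plasmid alone. Then redesign with the deletion junction at the primers' 3′ ends, or use two allele-specific probes spanning it. Look for at least six or seven cycles of discrimination, and confirm that known 3:1 and 1:3 mixtures read correctly.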